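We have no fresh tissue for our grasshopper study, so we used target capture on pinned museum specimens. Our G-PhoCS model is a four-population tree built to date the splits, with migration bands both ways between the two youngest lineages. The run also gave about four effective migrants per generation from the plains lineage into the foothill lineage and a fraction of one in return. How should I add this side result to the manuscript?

For now, describe it as high gene flow whose exact amount and direction are undetermined. Your larger tree still contains a pair exchanging more than about one migrant per generation, where rerunning G-PhoCS can change the estimates or swap donor and recipient. Near panmixia is the likely cause.

Compare three or more differently seeded chains without merging them. Because the cutoff rests on limited simulations, also simulate your own tree and capture sampling under one-way and equal exchange, fitting each dataset repeatedly. Name a donor only if the real chains agree and the simulated patterns are recovered.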